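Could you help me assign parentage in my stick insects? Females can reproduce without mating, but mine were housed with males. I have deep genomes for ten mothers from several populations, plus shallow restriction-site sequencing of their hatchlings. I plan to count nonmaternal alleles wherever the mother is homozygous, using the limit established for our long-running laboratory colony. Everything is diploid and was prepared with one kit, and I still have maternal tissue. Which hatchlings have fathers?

A shallow library can disagree with the deep genotype of the very animal it came from, and the amount may differ between genotypes. Sharing a kit and ploidy does not guarantee your colony's error rate. A mother with a high background would seem to have mated even if her whole brood were fatherless.

1. Make two or three independent libraries from each mother, using the hatchlings' enzymes, size selection and depth. Thinning her genome reads cannot reproduce that preparation.

2. Score these libraries as though they were hatchlings, with identical filters, and plot homozygous match by mother.

3. Keep a common limit for mothers that agree with the colony. For any lower group, use the fifth percentile of its own replicates, adding libraries if calls are close.

4. Infer a father only when a hatchling falls clearly below the appropriate baseline. Lost heterozygosity alone is insufficient, since some forms of parthenogenesis cause it.

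Evidence for this genotype effect is limited and comes from plants. Your replicates will show whether it affects your insects, so hold any uniformly failing brood until then.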